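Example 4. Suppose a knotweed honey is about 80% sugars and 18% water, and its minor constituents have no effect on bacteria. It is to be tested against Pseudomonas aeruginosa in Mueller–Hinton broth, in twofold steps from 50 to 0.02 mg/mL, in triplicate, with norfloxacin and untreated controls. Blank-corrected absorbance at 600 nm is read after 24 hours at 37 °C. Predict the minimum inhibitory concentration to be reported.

With the minor constituents inactive, only the sugar could stop growth, so osmotic stress is the first thing to size up. The top well holds 50 mg/mL of honey, or about 40 mg/mL of sugar, mostly glucose and fructose. This stays dissolved and amounts to roughly 0.22 M, leaving water activity near 0.99. Pseudomonas aeruginosa needs that to fall to roughly 0.95–0.97 before it stops growing, which would take several times more honey. Each dilution weakens the effect further.

During incubation, the bacteria can oxidise some glucose to gluconic acid, lowering the pH. That could reduce the final density in the strongest wells, but substantial acid production needs a population that has already grown, so those wells should still be turbid. At the reading, matched blanks remove the honey's colour. Some cells may be left on the walls or in a surface film, but hardly enough to make a grown culture look clear.

Expect growth at every honey concentration and in the untreated control, with inhibition by norfloxacin. The MIC should be reported as greater than 50 mg/mL, meaning that it was not reached in the range tested.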